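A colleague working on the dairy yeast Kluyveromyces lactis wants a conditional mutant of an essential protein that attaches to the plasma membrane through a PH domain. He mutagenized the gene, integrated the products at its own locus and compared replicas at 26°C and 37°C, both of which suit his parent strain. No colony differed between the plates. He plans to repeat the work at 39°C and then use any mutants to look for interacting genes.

His plan assumes that defects always worsen with heat, but heat also triggers responses that may compensate. In Saccharomyces cerevisiae lacking BOI2, some full-length boi1 mutants fail at 35°C yet grow at 37°C, perhaps because rising PI(4,5)P2 supports a weakened PH domain. This is documented for one gene in one background, so it may not apply to his yeast. Intermediate plates are a cheap way to find out, and they are the most important change.

1. He should put the mutagenized gene on a centromeric plasmid that works in K. lactis. BOI1 alleles were recovered on a plasmid but not by integration, possibly owing to slightly higher expression, although integration works for some genes.
2. He should delete the chromosomal gene and any redundant paralog under cover of a wild-type URA3 plasmid, introduce the library, and remove the cover on 5-FOA at 26°C.
3. He should replicate to 26°C, 35°C and 37°C, plus 33°C if practical, measure the actual shelf temperatures and score after two days.
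4. He should keep every colony that grows at 26°C and fails on any warmer plate, even if it recovers on a hotter one. Hits may be rare, so he should plan on many thousands of colonies.
5. He should retest candidates by serial dilution beside the parent over the full range, and take each restrictive temperature from that profile.
6. He should confirm rescue by the wild-type gene, sequence the alleles and rebuild the mutations on the same kind of plasmid. If the same few residues keep appearing, randomizing those codons may add alleles.
7. He should repeat the profile after any change of construct, since a substitution can behave differently in an isolated domain.
8. He should select suppressors at the verified temperature beside an empty-vector control, because an incubator drifting upward could make unsuppressed cells look rescued.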